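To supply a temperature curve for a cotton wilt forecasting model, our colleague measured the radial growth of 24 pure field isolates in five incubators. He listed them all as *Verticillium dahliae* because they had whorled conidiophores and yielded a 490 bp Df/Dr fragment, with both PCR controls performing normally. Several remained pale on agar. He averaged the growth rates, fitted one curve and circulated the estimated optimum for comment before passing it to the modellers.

The curve should wait, because it may average more than one species. *Gibellulopsis nigrescens* occurs on cotton, resembles *V. dahliae* and can give the identical band. Df/Dr has also amplified *V. isaacii* and *V. longisporum* A1/D1. His controls show that the reaction worked and the reagents were clean, but say nothing about specificity. He should proceed as follows.

1. Relabel the isolates "presumptive *V. dahliae*; *G. nigrescens* not excluded". If known *G. nigrescens* DNA is available, run it with Df/Dr. The frequency of cross-reaction is poorly established and may vary with conditions.

2. Amplify and sequence ITS from all 24 using ITS1/ITS4, including those with perfect bands. This step matters most. Repeat poor reads and repurify any mixed cultures.

3. Align the sequences with authenticated references covering all ten *Verticillium* species and *G. nigrescens*. Trim to a common length and build a bootstrapped tree with *Gibellulopsis* as the root. The best database match is unreliable, since true *V. dahliae* frequently matches entries named *V. longisporum*.

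4. Test with A1f/A1r, which gives 310 bp from *V. longisporum* and nothing from *V. dahliae*. ITS alone misses the hybrid's A1/D3 lineage.

5. Accept isolates that group with *V. dahliae* and are A1 negative beside a working positive control. Allow minor ITS variation, and believe a clean sequence when it contradicts Df/Dr.

6. Look again at resting structures. *V. dahliae* makes microsclerotia, while *G. nigrescens* makes only chlamydospores. The pale colonies prove nothing, because these structures can be lost in culture. Settle uncertain placements by sequencing actin or elongation factor 1-alpha. Microsatellites can add support, but neither they nor LAMP should replace sequencing.

He can then refit the curve from his existing measurements, using only confirmed isolates, and send that optimum to the modellers.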